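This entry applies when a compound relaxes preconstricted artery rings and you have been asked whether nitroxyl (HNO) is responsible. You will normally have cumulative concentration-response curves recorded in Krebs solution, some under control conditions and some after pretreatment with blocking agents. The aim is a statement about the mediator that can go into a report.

A quick reading can wrongly exclude HNO because its scavenger, L-cysteine, left the curve unchanged. Without a chelator, even known donors can escape inhibition in healthy rat mesenteric arteries.

1. Check the buffer recipe first. Label chelator-free negatives lacking a positive control as inconclusive, because neither millimolar cysteine nor brief incubation prevents failure. Clear inhibition still stands.
2. Keep about 26 µM EDTA present throughout, because it restores inhibition. The evidence covers only one donor and tissue, so verify it in step 3.
3. Run the compound beside Angeli's salt, with and without 3 mM cysteine added five minutes earlier. Do this in every group, since success in diseased vessels does not validate healthy ones.
4. Report the change in maximum and ΔpEC50 (control minus cysteine) with confidence intervals, because inhibition can appear in either. The fold shift equals 10^ΔpEC50.
5. Interpret the agents together. Inhibition of neither means assay failure, and inhibition of Angeli's salt alone argues against extracellular HNO. Inhibition of both is only supportive, because cysteine can also inhibit sulfide donors.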